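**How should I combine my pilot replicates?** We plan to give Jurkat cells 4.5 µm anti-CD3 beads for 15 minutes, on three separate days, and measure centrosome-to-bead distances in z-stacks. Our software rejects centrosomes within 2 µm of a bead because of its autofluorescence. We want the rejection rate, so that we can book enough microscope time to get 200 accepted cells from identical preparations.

**Best answer:** You're measuring from an object that a cell can swallow. That causes trouble when nearness is taken to mean movement toward the cell surface, since things sharing a small interior are often close by accident. Jurkat cells can engulf these beads efficiently, which can inflate a polarization score.

Your question, though, is only how often the software will reject a centrosome. A bead within 2 µm triggers rejection whether it is inside or outside, and the pilot is prepared just like the real run. Any engulfed beads belong in your estimate.

So go ahead with the beads, and count cells from random fields. Calculate each day's rejected fraction, average the three, and divide 200 by the fraction retained. If a fifth were rejected, you would book time for 250 cells.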